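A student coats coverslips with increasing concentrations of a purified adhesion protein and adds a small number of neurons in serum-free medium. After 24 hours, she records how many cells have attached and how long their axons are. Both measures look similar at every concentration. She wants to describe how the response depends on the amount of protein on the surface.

**What would most people try first?** They would coat more heavily. Yet glass already supports growth, apparently through shed proteins, which can conceal the coating's contribution.

**What should she do instead?** She should use gold nanodots of known spacing, passivate the glass between them with polyethylene glycol (PEG), and tether the protein to the dots by its membrane-proximal end. Varying the spacing then varies density.

**How can she check that this applies?** Findings vary among laboratories, so she should look for growth on bare glass and require essentially none on PEG alone.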